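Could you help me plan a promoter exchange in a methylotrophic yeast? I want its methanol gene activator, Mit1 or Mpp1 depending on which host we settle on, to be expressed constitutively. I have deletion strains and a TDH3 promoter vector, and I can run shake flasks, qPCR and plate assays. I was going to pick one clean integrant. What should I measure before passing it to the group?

Keep several integrants, because one TDH3-driven copy is unlikely to be enough. Methanol sharply induces the native activator, while TDH3-driven supply can decline. Expect weak target expression, with slow methanol growth in Komagataella phaffii and none in Candida boidinii, however healthy the cells look on glucose.

1. Verify strains with one, two and three copies, and complement the deletion under the native promoter as your control.
2. Measure activator, alcohol oxidase, DAS and FLD1 transcripts before transfer to methanol and hourly for four hours. Normalize to ACT1 and calibrate everything to the glucose-grown control. The control's induced level is your benchmark.
3. Compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol.
4. Follow growth for several days, assaying supernatant formaldehyde with Nash reagent. A passing peak is normal, but a lasting one suggests imbalance.

Hand over the lowest copy number that grows and clears formaldehyde like the control. Extra copies can repair growth while leaving the concentration response abnormal, so anyone who needs that response should use the native promoter.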